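When does a laboratory test make an organism look too vulnerable? Heartworm larvae raised outside a host provide one example. They are immobilised by a small fraction of the drug needed for larvae from animals, probably because they grow up stunted and weak.

Wheat provides another. Long artificial chilling followed by greenhouse growth lets bunt fungus overcome some lines that resist it outdoors, probably through the effects of cold. The shared pattern is a susceptibility that doesn't carry over to real conditions.

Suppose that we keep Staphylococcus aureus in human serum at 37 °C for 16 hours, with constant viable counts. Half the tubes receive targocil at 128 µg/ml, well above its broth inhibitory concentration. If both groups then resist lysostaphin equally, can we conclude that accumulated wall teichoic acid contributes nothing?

That inference assumes that potency survives a change of surroundings, although artificial tests often overstate it. Here broth supplies the optimistic prediction, and serum is the field. Both groups may carry extra polymer, so a real contribution could be missed.

Targocil, which inhibits export, does leave D-alanylated teichoic acid above broth levels under these conditions. Inhibitors of the first enzyme, TarO, prevent the rise. The reason is unknown, so verify the block directly.

1. Incubate separate serum cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Use both, since tunicamycin can also affect peptidoglycan.
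2. Include broth-grown and serum-only controls, and check viable counts.
3. Extract equal cell numbers, and quantify polymer and D-alanine.
4. Calculate (inhibitor − broth)/(serum − broth) for each readout, and interpret lysis only when both values are near zero.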